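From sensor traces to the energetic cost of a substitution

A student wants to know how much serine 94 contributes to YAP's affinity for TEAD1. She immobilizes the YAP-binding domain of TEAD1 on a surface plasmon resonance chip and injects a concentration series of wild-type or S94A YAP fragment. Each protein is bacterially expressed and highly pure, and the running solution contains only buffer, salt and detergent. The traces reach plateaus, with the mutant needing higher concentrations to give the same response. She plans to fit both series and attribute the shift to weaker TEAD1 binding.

Begin with what can generate the signal. In a cell, a YAP response may contain contributions from TEAD, SRF and other partners. S94A weakens association with both named factors, so one observed loss has at least two possible causes. Establishing a TEAD requirement there takes TEAD depletion in the presence of wild-type YAP.

On this chip, TEAD1 is the sole partner, and the response reports bound mass. Only one interaction contributes, so the student's standard analysis applies.

1. Subtract the reference channel and buffer injections. The remaining plateau response, R, is proportional to the amount of YAP–TEAD1 complex.

2. Write the equilibrium. Let C be the injected YAP concentration, T the free TEAD1 sites and B the occupied sites. Flow holds C constant, and the dissociation constant is Kd = C × T/B.

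3. Conserve the sites. Their total is T + B, so the occupied fraction is B/(T + B) = C/(Kd + C).

4. Convert occupancy into signal. If full occupancy gives Rmax, then R = Rmax × C/(Kd + C). Fit this expression to the plateaus for each fragment.

5. Check the fits. Concentrations should extend well below and above Kd, residuals should show no trend, and the two fragments should give similar Rmax values on the same surface because their masses are almost equal. If the mutant remains far from saturation, report a lower bound for its Kd.

6. Calculate the fold loss of affinity, F = Kd(S94A)/Kd(wild type). The energetic cost is the gas constant times the absolute temperature times ln F. At 25 °C, this is 2.48 × ln F kJ/mol, or about 5.7 kJ/mol for each tenfold loss.

7. Repeat with independent dilution series and surfaces to estimate uncertainty.

She can report the result as the cost of the S94A substitution to TEAD1 binding, just as she planned.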